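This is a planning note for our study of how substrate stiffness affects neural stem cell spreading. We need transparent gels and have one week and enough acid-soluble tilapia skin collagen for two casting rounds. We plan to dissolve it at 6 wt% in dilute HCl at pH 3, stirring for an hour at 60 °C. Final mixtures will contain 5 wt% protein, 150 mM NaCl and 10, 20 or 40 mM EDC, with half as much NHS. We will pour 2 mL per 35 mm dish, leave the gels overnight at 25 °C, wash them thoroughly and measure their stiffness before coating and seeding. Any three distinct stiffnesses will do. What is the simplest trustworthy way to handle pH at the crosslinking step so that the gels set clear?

The usual difficulty is that EDC/NHS couples poorly at pH 3, while raising the pH of native collagen in salt produces cloudy fibrils. That conflict requires intact triple helices, though, and tilapia collagen in acid unfolds at roughly 30 to 35 °C. After an hour at 60 °C, you will essentially have gelatin.

Could fibrils return overnight? At 25 °C, fish gelatin is around or above its setting temperature, and any short helices that reform should not rebuild native fibrils. You therefore have no need for ammonia vapor, dialysis or gradual neutralization. Gelatin can turn hazy near its isoelectric point, but 150 mM NaCl and a mildly acidic pH both work against that.

The buffer must also stay out of the reaction. Acetate and citrate consume EDC, phosphate shortens its life, and Tris introduces a competing amine. MES avoids these problems, although the concentrated, acidified protein will need titrating as well.

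As for crosslinking capacity, 50 g/L of protein with about 0.3 mmol of amines per gram gives 50 × 0.3 = 15 mM amines. Your upper doses could begin to converge, but EDC hydrolysis makes coupling incomplete, so a fourfold range will probably give distinct stiffnesses, which you are measuring anyway.

I would cool the solution to about 25 to 30 °C, add MES to a final 50 mM along with the salt, and adjust directly to pH 5.5 with NaOH while stirring. Then mix in NHS followed by fresh EDC and pour promptly. I am fairly confident the gels will be clear, and less sure that the 10 mM gel will be firm enough to handle, so keep the second round for shifting the doses. Describe the substrates as crosslinked gelatin, since your cells will not be on native collagen.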